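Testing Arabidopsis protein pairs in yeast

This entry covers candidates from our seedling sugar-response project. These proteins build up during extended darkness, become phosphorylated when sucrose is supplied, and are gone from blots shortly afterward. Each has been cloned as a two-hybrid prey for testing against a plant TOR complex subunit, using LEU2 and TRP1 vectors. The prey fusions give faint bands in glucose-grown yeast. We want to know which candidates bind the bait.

Yeast may destroy these preys before they can activate a reporter, so put a proteasome inhibitor in the agar. Blocking TOR is a poor substitute because colonies need it to grow.

1. Prepare synthetic dextrose −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade agars. Separate selections preserve weak signals.
2. At 55°C, add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS per liter. This gives **75 µM MG-132, 0.5% DMSO and 0.003% SDS**. The detergent helps the drug enter.
3. Pour DMSO/SDS plates too, to distinguish drug effects.
4. Spot tenfold dilutions from OD600 1, including positive and negative control preys for comparison. Incubate for three days at 30°C.
5. Accept candidates that outgrow the negative control under selection but match it on −Leu/−Trp, which checks loading.
6. Immunoblot negatives to confirm that the drug raised prey levels. Evidence for this recipe is limited, and it should not fix poor expression, vacuolar turnover or misoriented fusions.
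7. Verify positives by in vitro binding, since MG-132 stabilizes many proteins.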